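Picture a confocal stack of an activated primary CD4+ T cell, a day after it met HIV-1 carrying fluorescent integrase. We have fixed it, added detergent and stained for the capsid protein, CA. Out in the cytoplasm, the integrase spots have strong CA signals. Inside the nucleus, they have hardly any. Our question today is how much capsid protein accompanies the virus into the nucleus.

Answer "almost none" and you will have mistaken hidden protein for missing protein. Nuclear capsids wear a coat of host CPSF6 that keeps antibodies out. Cytoplasmic particles have no such obstacle, so they cannot vouch for your stain.

Here is the thing to remember. In these cells, and in SupT1, you need two treatments together: PF74 to compete CPSF6 off, and methanol after fixation. Either will do in HeLa-derived cells. Nobody knows why T cells differ, and the evidence covers only those two kinds. Macrophages can show nuclear CA unaided yet reveal more after PF74, so test every cell type.

At 22 hours, give your live cells 15 micromolar PF74 for two hours at 37°C, and give a parallel culture DMSO. Settle them onto coated glass, keeping the drug present. Fix for fifteen minutes in 4% formaldehyde and wash. Now extract for ten minutes in ice-cold methanol, and don't count on detergent as a substitute. Wash in PBS, block, and add your antibody.

The first time, run four conditions: nothing, drug, methanol and both. Make sure the integrase fluorescence survives, CPSF6 leaves the nuclear spots, and the drug leaves CA brightness outside the nucleus unchanged. Seeing CPSF6 go does not by itself prove that antibody can get in.

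Be careful, because PF74 can open capsids, expose viral DNA and drive complexes out of nuclear speckles. Study those features, and native CPSF6 binding, without it. Test shorter pulses and keep the briefest that works. Labs also disagree about whether it makes spots vanish, so compare spots per nucleus with your DMSO culture.

Finally, outline spots in three dimensions using integrase. Divide each one's mean CA intensity by the average for glass-bound virions in the identically stained DMSO sample. Expect about 0.5 at the nuclear envelope, because only half a virion's CA builds the capsid. Inside, several capsids may share a spot and push you above 1. To learn whether any one is intact, you need higher resolution.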